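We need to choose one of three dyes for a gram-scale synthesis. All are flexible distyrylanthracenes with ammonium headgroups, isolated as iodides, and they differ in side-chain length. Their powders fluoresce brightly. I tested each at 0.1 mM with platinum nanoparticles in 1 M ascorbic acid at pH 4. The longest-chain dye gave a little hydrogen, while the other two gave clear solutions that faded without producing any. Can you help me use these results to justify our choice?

Hold off on choosing, because this ranking may mostly reflect solubility. Such dyes work when aggregation restrains their motion. Excess ascorbate can dissolve them despite its high ionic strength, probably by displacing the iodide they came with.

First, titrate sodium iodide into each dye in your actual donor solution. Find where the fluorescence quantum yield rises and levels off, and confirm particles by microscopy. Expect to need tens of millimolar, although each dye may differ.

Then repeat the screen on each plateau. Start with 0.1 mM dye and 3 nm platinum particles at about 8 µM platinum, adding 25 µL of 1 M sodium iodide per final millilitre, adjusted to your titration. Platinum still evolves hydrogen with this iodide present. Purge with nitrogen and stir at 100 mW/cm² of white light.

Assemble every sample quickly at the same temperature. Annealing can cost roughly tenfold in activity, enough to scramble your ranking. That estimate rests on one dye family, so replicate your runs.

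Include vials with water replacing the salt, and filter reacted suspensions to check that activity follows the solid. Choose by hydrogen rate, since brightness cannot predict it.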